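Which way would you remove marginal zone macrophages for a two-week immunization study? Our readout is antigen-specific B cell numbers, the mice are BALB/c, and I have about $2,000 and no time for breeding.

I'd use clodronate liposomes, which work in ordinary BALB/c mice and should cost several hundred dollars with control liposomes, leaving the rest for animals and staining.

Give one 200 µl intravenous dose of the usual 5 mg/ml suspension, well mixed, and immunize seven to ten days later. Marginal zone macrophages take roughly a month or longer to return, so this should cover your study while letting monocytes, dendritic cells and red pulp macrophages recover at least partly. Metallophilic macrophages are lost too, so you can't assign an effect to one subset.

Use about eight mice per group against PBS liposomes, plus two spare per group to check depletion on immunization day. Stain sections for MARCO, SIGN-R1 and CD169 then and at harvest. Count marginal zone B cells as well, because clodronate can disturb them and change your readout.

Despite the wait, clodronate can shrink the whole splenic B cell pool, making general loss look like failed priming. This varies between labs, so check total B cells in every spleen, including the spares. If they fall, compare antigen-specific cells as a percentage of B cells (including plasmablasts) and report the overall loss separately.

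Two variations are worth considering:

- Waiting about three weeks before immunizing gives better selectivity, as metallophils return earlier, but risks repopulation during the response.
- Immunizing after two days and redosing weekly suits sustained, broad depletion, but also removes other phagocytes.

CD169-DTR mice are generally on C57BL/6 and would strain your budget. Whichever schedule you choose, give antigen intravenously if you can, since subcutaneous immunization mainly tests the draining lymph node.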